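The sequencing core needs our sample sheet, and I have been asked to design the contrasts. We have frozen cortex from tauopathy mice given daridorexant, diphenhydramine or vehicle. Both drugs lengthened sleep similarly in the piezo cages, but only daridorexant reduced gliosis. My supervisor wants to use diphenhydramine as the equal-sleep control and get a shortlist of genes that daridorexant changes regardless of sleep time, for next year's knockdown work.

That shortlist depends on the control having slept equally long. A sedating antihistamine can leave mice awake but motionless and breathing evenly, which piezo counts as sleep. We could spend a year knocking down ordinary sleep-responsive genes.

Before labeling the contrast, I will request EEG/EMG from comparable mice on vehicle and each drug, using the original regimen. The confidence intervals for daridorexant minus diphenhydramine, in total and NREM sleep, must exclude any sizable fraction of the gain. Failing that, we rematch doses by EEG, or I label the genes as possibly driven by sleep duration.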